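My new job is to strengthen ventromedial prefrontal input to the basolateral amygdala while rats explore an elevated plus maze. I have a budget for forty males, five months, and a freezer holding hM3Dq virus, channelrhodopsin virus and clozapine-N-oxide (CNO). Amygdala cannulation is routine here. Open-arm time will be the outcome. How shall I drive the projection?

The easy route is hM3Dq in cortex and CNO in the amygdala. But that assumes a switch works the same way wherever it sits, and different regions of a cell can answer one signal in opposite ways. I'd be inferring terminal release from cell-body excitation, and might spend forty rats partly inhibiting the pathway I meant to boost.

In slices of this projection, terminal hM3Dq can bring evoked currents down to about two-thirds of baseline. The mechanism is unknown, the evidence is slim and labs disagree, so I need my own measurement.

I'll give a pilot group both viruses, give controls channelrhodopsin alone, and wait six weeks. In amygdala slices I'll evoke currents of about 100 pA, collect five stable minutes, and apply 10 μM CNO. An increase absent from controls would justify the cannulae. Anything else sends me to validating optogenetic terminal stimulation.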